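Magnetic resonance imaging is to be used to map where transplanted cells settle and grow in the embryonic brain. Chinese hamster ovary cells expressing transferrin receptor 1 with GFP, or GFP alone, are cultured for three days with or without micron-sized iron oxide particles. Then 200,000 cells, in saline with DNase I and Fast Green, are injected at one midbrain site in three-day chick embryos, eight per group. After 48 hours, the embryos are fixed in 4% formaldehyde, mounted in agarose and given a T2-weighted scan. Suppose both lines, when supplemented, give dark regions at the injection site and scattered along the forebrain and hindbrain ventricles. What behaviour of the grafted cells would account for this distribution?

Iron oxide darkens a T2-weighted image whether it is inside living cells, in debris, in host phagocytes or free. At three days, the chick midbrain is a thin-walled vesicle whose cavity is continuous with the forebrain and hindbrain ventricles, so injected material readily spreads through all three.

The distribution therefore requires no migration or growth. Passive dispersal of labelled cells or released particles in ventricular fluid is the likeliest explanation. Both lines look alike because particle uptake does not need the transferrin receptor, and division only dilutes the label. To establish where cells settled and grew, section the embryos and compare the dark regions with intact GFP-positive cells and a proliferation marker.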